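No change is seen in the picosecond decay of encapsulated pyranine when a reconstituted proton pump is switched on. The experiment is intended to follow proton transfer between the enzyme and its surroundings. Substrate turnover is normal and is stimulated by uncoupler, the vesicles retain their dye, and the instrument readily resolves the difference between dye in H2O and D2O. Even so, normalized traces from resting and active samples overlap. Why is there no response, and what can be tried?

Most likely the pump is working, but the picosecond decay of soluble pyranine cannot report it. That decay mainly measures proton transfer from excited pyranine to neighbouring water, which is essentially independent of pH near neutrality. Even at pH 6, bulk protons reach a dye molecule on a timescale of microseconds or longer, against an excited-state lifetime of about 5 ns. Pumping changes the fraction of dye protonated before excitation, and normalizing discards that information.

I would try the following, in order.

1. Measure the 455/405 nm excitation ratio at 510 nm emission while starting the pump. Begin near pH 7.2, and confirm that uncoupler reverses any change. Calibrate with known pH steps after equilibrating the vesicles with nigericin in potassium buffer.

2. If the response is small, remove the opposing membrane potential with about 10 to 100 nM valinomycin and 50 to 100 mM potassium on both sides. The stimulation by uncoupler suggests that a proton motive force builds up, but it may be mostly electrical.

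3. Reduce the internal buffer to about 1 to 2 mM so that each pumped proton moves the pH further.

4. If the signal remains weak, suspect that much of the dye is in vesicles without active pump. Raise the protein to lipid ratio, and quench any external dye with DPX.

The quickest diagnostic is to impose a change of half a pH unit on uncoupled vesicles and record both signals. If the ratio moves while the normalized decays still overlap, the choice of readout is the problem.

For proton transfer at the membrane surface, use a lipid-tethered pyranine such as C12-HPTS, which releases its proton among the headgroups. It may not respond to every pump, so compare active, inhibited and protein-free vesicles. Trapped pyranine can decay more slowly than free dye even without protein, probably through contact with the lipid, but that does not make it a good surface probe.

For the kinetics of individual proton uptake or release steps, synchronize the enzyme with a flash, caged substrate or stopped-flow mixing, and follow pyranine over microseconds to seconds, as the trigger allows. Use minimal buffer and subtract a strongly buffered control. If the real interest is water at the protein surface, attach a photoacid near the proton pathway, since most dye in the lumen is too far away to sense it.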